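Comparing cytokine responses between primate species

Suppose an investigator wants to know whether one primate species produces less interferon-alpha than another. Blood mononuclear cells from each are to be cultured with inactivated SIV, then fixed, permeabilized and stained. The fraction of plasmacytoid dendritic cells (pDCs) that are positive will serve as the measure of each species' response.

Intracellular signal arises when brefeldin A stops secretion and cytokine accumulates. Anything released earlier is invisible, so waiting for a response to build can be counterproductive. Inactivated SIVmac239 raises interferon-alpha mRNA several hundredfold within two hours in sooty mangabey and rhesus macaque cultures. Mangabey levels return to baseline overnight, whereas macaque levels stay high.

Two precautions follow from practical experience that still awaits systematic testing. First, stimulate promptly and match handling times, because a delay of a few hours appears to blunt mangabey pDCs severely. Second, add brefeldin A at 10 µg/ml about two hours after the stimulus, because later blocks seem to detect fewer responders in both species. Stain at 18 hours beside unstimulated controls.

When staining is weak, follow mRNA over time to confirm induction, although this cannot prove protein production. Then split blood from several animals per species between immediate and four-hour-delayed processing, and block at two, four or eight hours. Look for higher staining with unchanged background. Reserve the word "deficient" for responses that stay weak across animals in fresh cells at the best block time.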